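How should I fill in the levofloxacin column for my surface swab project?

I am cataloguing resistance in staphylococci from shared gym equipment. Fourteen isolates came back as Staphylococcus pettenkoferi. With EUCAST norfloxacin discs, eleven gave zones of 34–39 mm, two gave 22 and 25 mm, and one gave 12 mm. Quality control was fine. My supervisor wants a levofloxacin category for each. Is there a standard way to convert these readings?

The standard conversion is to call everything at 17 mm or more "susceptible, increased exposure" (I), but in your species that can label resistant isolates as I. S. pettenkoferi typically gives zones near 36 mm, which is probably why a resistant isolate can lose over 10 mm and still pass. Your 22 and 25 mm readings lie just where that can happen. Good quality control is no protection against a cutoff that fits a species badly.

Here is what I would do.

1. Check that the identifications are secure, and look at this species separately. Among other staphylococci, those two zones could look perfectly normal.
2. Mark passing zones below roughly 30 mm as pending, and measure their levofloxacin MICs by broth microdilution. This step matters most. Your eleven large zones can reasonably be entered as inferred I.
3. Include the 12 mm isolate in the run, since resistance to norfloxacin alone also occurs.
4. Using EUCAST version 15, enter MICs above 1 mg/L as resistant and those above 0.001 up to 1 mg/L as I. If you cannot get MICs, write "not determined" and give the reason.
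5. Where disc and MIC disagree, use a second method such as a gradient strip. Sequencing gyrA and parC adds support. Confirmed resistance takes precedence over the disc.

The evidence here is limited, and 30 mm is only an unvalidated working figure. If you can afford it, measure MICs across the collection, leave out likely duplicates, and plot them against the zones. Put your own trigger near the bottom of the cluster of large zones. Dividing the resistant isolates that passed by all resistant isolates gives the miss rate, although yours will be very rough.

Please don't score the two middle isolates as resistant without testing. Either could still turn out to be I.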